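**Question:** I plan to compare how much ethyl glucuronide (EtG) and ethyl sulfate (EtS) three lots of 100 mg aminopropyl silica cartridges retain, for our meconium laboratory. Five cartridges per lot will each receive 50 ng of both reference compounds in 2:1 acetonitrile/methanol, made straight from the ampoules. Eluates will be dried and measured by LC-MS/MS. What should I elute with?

**Best answer:** Whenever an eluate goes to a sensitive detector, ask what else comes off with the target. Sample constituents can mask a signal that looks excellent in solvent, which in your comparison would pass for poor retention.

Meconium does give large interferences with methanolic ammonia. That is why its extracts get ammonia in acetonitrile to release EtS, then 1% formic acid in methanol to remove impurities, and finally 3% to release EtG.

But those impurities have to be loaded in the first place, and your cartridges will see only reference compounds and solvent. Under those conditions, 5% ammonium hydroxide in methanol normally recovers over 95% of both. Make it fresh, because ammonia evaporates, and elute the two together. Dry under nitrogen at 50 °C, reconstitute in 100 µL of 0.1% aqueous formic acid, and compare your lots.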